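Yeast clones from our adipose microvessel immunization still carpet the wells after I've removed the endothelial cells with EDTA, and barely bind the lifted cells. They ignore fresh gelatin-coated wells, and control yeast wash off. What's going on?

You've most likely selected binders to the matrix the endothelial cells laid down. EDTA lifts cells but leaves fibronectin, laminin, collagen IV and perlecan behind, and microvessels carry plenty of basement membrane into an immunization. Your controls argue against gelatin binding or general yeast stickiness.

Less likely targets are serum proteins adsorbed from the medium, or an EDTA-sensitive surface protein on leftover cell fragments. One plate should separate these:

1. Incubate gelatin wells in complete medium without cells. Binding here suggests a medium component, particularly serum fibronectin, which sticks to gelatin. Deplete on these wells if so.
2. Decellularize a monolayer with 0.5% Triton and 20 mM ammonium hydroxide for about five minutes, then wash gently. Binding here but not in the medium-only wells indicates deposited matrix, which you can follow up with purified proteins.
3. Retest lifted cells with calcium and magnesium restored. Recovered binding suggests a cation-dependent surface epitope, so keep both in your buffers.

If you want surface binders, return to the pool from before cell panning. In every round, including the first, deplete two or three times on cell-stripped wells, since gelatin lacks most matrix antigens. Move unbound yeast straight onto live monolayers, or select on biotinylated cells in suspension with magnetic capture. Continue until the fraction recovered on cells is well above both that on matrix and that of control yeast. Screen the resulting clones against both cells and stripped wells.

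Before discarding the current clones, stain adipose and a few other tissues with soluble versions. An adipose-selective matrix binder could be useful, though continuous endothelium may limit access from blood.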